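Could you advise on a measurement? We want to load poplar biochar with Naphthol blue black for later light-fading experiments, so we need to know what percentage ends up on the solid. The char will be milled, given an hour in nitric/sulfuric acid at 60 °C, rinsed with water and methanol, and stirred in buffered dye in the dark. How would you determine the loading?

The obvious route is to measure what stays dissolved, but that compares a liquid with a chemical history against fresh standards. Remnants of earlier processing often depress a reading. Blood glutathione assays can read low after solvent extraction, for instance, probably because lingering solvent hampers the detecting enzyme.

Your remnants would be fragments loosened by the acid. They would probably make dissolved dye look scarcer, so you'd start the fading experiments with less on the solid than you believed.

Char treated this way can leach despite both rinses. The released material apparently binds dye and moves its maximum about 35 nm to longer wavelengths, and a char-only blank cannot compensate. Before accepting any single-wavelength percentage, make a dye-free leachate at your working dose and contact time. Subtract its full spectrum from your supernatant's and compare with dye alone. Also add known dye to the solid-free leachate, which should match buffer standards after blank correction if all is well. If the band shifts, determine loading by a separately validated extraction of dye from the solid.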